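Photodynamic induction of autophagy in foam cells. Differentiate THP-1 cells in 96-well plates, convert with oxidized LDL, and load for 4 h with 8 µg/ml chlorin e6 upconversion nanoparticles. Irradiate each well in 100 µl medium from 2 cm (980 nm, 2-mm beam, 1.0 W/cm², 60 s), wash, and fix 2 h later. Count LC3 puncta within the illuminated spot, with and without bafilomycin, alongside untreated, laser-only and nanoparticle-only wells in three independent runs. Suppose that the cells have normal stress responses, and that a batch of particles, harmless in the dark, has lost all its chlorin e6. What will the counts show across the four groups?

Without chlorin e6, the particles still upconvert light, but they have no sensitiser to make singlet oxygen. What else separates our irradiated wells from the dark ones?

Water absorbs at 980 nm, so we should check heating, especially as we count inside the beam. A 2-mm spot at 1.0 W/cm² delivers about 31 mW. Our medium is roughly 3 mm deep and absorbs about 14%, giving 0.26 J in a minute. That warms 100 µl by about 0.6 °C, and the spot itself by perhaps 1–2 °C. Heat-induced autophagy generally needs around 41–43 °C for considerably longer, so this falls well short.

Could the particles add heat that the laser-only control would fail to cancel? We have under a microgram per well, absorbing far less than the water. Even if concentrated inside cells, they shed heat too quickly to create meaningful hot spots.

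We therefore expect similar LC3 counts in all four groups, at the foam-cell baseline. Bafilomycin will raise the counts by about the same amount in each, because it blocks clearance of autophagosomes formed by basal autophagy. Irradiating this batch will produce no additional flux.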